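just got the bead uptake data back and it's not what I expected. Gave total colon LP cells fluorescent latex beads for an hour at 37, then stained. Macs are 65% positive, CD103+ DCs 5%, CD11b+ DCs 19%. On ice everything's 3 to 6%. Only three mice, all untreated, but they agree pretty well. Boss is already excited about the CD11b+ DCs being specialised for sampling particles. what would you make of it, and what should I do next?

My first suspicion is macrophages in the CD11b+ DC gate. Mouse colon has phagocytic macrophages that lack CD64 and F4/80 and express CD11c and CD24, so they pass as CD103−CD11b+ DCs. If true DCs sit at 5% and macrophages at 65%, a gate containing about a quarter macrophages gives your 19%. That would reproduce nicely across mice, too.

Start with the files you have, comparing bead-positive and bead-negative cells within that gate.

- If the positives are higher for CD64, F4/80 or autofluorescence, they're probably macrophages. Tighten the gate and see whether the 19% falls, though this won't remove the CD64-negative ones.
- If they have high pulse width, suspect DCs stuck to macrophages, and use stricter singlet gating plus EDTA.
- If marker intensity rises with bead brightness, check spillover with a beads-only control, since it can push cells between gates.

Then repeat with CD64, CD14 and CD26, defining DCs as CD64-negative and CD26+, and see whether the beads concentrate in the CD14+CD26− macrophages. Don't dump all CD14+ cells, as the CD14+CD26+ ones behave as DCs. Add a cytochalasin D control (around 5 to 10 µM) and image some sorted bead-positive cells, because ice reduces binding as well as uptake. If it's still ambiguous, sort the subsets before giving beads at equal ratios.

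If the difference survives, CD11b+ DCs really are better at taking up beads than CD103+ DCs, which are at background here. For now, I'd tell your boss that macrophages could explain the whole effect, and showing specialised sampling would need uptake in intact tissue.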